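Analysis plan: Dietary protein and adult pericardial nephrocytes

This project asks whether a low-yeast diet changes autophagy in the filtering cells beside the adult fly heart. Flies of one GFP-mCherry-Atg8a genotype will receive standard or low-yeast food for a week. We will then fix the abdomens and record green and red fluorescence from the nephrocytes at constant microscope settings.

The related garland nephrocytes appear to degrade this reporter too quickly for vesicle counts or mCherry to be trusted. We will therefore average background-corrected, whole-cell GFP per fly and divide by the standard-diet mean, provisionally treating a decline as greater autophagy.

Garland results differ between groups and may not transfer to pericardial cells. We will first require dimming with Tor RNAi and brightening with Atg5 RNAi in this tissue. Flies expressing plain GFP on both diets will reveal whether reduced synthesis could explain a decline.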